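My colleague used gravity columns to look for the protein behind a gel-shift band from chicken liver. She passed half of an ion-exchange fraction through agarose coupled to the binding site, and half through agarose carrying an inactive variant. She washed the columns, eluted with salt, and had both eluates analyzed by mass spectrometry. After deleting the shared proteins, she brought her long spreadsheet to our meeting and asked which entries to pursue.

The spreadsheet may be mostly background, and the deleted rows may contain the factor, since some can stick to variant DNA. She should repeat the run with columns in series. The variant column's flow-through goes onto a fresh wild-type column, and the wild-type column's flow-through goes onto a fresh variant column. The upstream columns trap sticky proteins from both samples and remove the factor from the control. She should verify by gel shift that only the upstream wild-type column depletes activity, then compare the downstream eluates, ranking by spectra and distinct peptides.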